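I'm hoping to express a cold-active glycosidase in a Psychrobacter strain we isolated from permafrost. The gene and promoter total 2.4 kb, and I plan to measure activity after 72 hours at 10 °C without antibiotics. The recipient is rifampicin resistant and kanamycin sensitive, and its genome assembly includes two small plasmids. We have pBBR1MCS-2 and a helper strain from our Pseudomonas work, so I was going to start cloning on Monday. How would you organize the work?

Settle the backbone before you clone. Despite its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter. Conjugation only delivers the DNA, so an incompatible recipient will give no true transconjugants however carefully you tune the mating.

The evidence for this failure is thin, and laboratories disagree. The plain vector does support complementation in at least one strain, so let a test in your isolate decide.

1. Obtain a shuttle with a native Psychrobacter replicon, such as pPS-BR. Check that it has an E. coli origin, an origin of transfer and a marker you can select.
2. If you cannot get one, amplify a Psychrobacter plasmid's replication gene together with its promoter and origin. Insert this module into pBBR1MCS-2 without disrupting replication, mobilization or resistance. With either route, avoid close relatives of your two resident plasmids, which may be incompatible. Your insert is modest. For a much larger one, a replicon from a large plasmid might help, although that advantage is unproven.
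3. Mate the empty shuttle and empty pBBR1MCS-2 into your isolate in parallel. Plate donor-only and recipient-only controls too. For each mating, divide transconjugants per milliliter by viable recipients per milliliter.
4. Compare the outcomes. If only the shuttle gives colonies, replication is the likely barrier. If both do, either is a candidate. If neither does, mate the same donors with a known permissive host to check transfer, then examine selection, restriction barriers and other replicons.
5. Purify several transconjugants and recover the vector. Confirm by digestion that it is intact, using the untransformed isolate to identify bands from resident plasmids.
6. Grow transconjugants without antibiotics for 72 hours at 10 °C, plate without selection, and patch colonies onto selective agar. Retention is the number still resistant divided by the number tested.

Clone the glycosidase into a backbone that stays intact and remains in most cells throughout that period.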